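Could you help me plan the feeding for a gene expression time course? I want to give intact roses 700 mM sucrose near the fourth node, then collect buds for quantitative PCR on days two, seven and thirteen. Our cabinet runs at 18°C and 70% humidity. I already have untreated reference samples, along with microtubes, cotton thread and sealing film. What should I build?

Most people would start with a film-wrapped wick, but from 300 mM upward sugar can crystallize on it regardless, leaving your expression data tied to an unknown dose. Stay at 700 mM and use the fourth leaf's rachis, its central stalk. Keep just the innermost two leaflets, cut the tip, and dip it instantly into a secured 1.5 mL tube of solution. Never let the tip surface. On day seven, shorten it by 0.5 cm and reimmerse. Delivery beyond day eight is unverified, so track tube weight loss, corrected for evaporation.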